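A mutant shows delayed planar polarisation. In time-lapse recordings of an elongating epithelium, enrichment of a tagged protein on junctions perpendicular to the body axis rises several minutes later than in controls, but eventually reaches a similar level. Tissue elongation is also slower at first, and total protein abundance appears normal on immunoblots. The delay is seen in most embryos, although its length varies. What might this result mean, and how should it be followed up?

The gene may help polarity get established promptly without being essential for reaching its final level. First, though, exclude a general developmental delay, which would shift both polarity and elongation. Realign the movies to an event independent of elongation, such as a characteristic cell division, and compare with siblings imaged at the same temperature. If the lag disappears, the problem is developmental timing.

Next, check alignment. Tissue deformation can turn enriched junctions perpendicular to the axis, raising your score without recruitment, so slower deformation can mimic late polarisation. This may not apply in your tissue, so test it by calculating each cell's polarity amplitude regardless of direction before averaging, and plotting orientation separately. If amplitude rises on time, the lag points to alignment.

If amplitude also lags, fit each embryo's curve for onset, rate and plateau. About fifteen embryos per genotype from three crosses is a reasonable start. A late onset with a normal rise suggests a delayed upstream cue, so examine axial patterning. A slower rise suggests impaired delivery or stabilisation at junctions, which normal immunoblots do not exclude. Test that by photobleaching recovery during the lag, and measure perpendicular and parallel junctions separately to distinguish slow accumulation from slow removal.

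Slow elongation could be either consequence or cause, since tension can recruit junctional proteins. Use the variable delay to ask whether polarisation consistently precedes elongation in each embryo, and compare early tension by laser ablation.

Confirm the phenotype with a rescue or second allele, and stain the untagged protein to exclude an interaction with the tag. If the allele is partial or maternal product remains, stronger depletion may turn the delay into outright failure.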